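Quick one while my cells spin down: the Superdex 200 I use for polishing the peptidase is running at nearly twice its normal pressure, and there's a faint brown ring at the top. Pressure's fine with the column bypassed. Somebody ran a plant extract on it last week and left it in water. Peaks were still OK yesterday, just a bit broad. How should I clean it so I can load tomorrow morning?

The likeliest cause is plant phenolics and protein fouling the top filter and bed, so clean it with sodium hydroxide today and equilibrate overnight.

1. Disconnect the outlet from the detector and run to waste. Use about a quarter of your usual flow, staying below the column's pressure limit. Reverse the flow if your column's instructions allow it and there is no gap above the bed.
2. Run one column volume of 0.5 M NaOH. The ring may darken at first, as phenolics do in alkali.
3. Follow immediately with two volumes of water, so the column doesn't sit in hydroxide.
4. Recheck the pressure. If the ring remains, try half a volume of 30% isopropanol, slowly because it is viscous, then two volumes of water.
5. Equilibrate overnight in the normal direction with at least three volumes of filtered buffer, until pH and conductivity match the inlet.

If the pressure stays high, replace the top filter. A faint stain with normal pressure and good peaks is fine. Close any gap by lowering the adapter, then inject a little 1% acetone to check for a sharp, symmetrical peak. If it still tails badly, borrow a column for tomorrow.

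Spin your sample hard for ten minutes before loading.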